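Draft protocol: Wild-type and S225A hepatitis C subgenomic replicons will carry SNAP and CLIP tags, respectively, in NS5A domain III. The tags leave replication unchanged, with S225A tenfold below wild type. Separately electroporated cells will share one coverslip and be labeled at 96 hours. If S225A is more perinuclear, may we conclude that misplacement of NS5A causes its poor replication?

Comments: Unequal confluence would usually be the first concern, but the shared coverslip takes care of it.

What remains is that appearance and performance would change together. In that circumstance, an odd appearance may be the consequence of poor performance as easily as its source. Perinuclear NS5A might, on this design, be what any failing replicon shows, and your conclusion could have the causation backward.

Plasmid expression offers only partial help. Reports on S225A conflict, and some other mutants cluster from plasmids alone, so either outcome needs confirmation during replication. The direct test is to lower replication equally by an unrelated route. Not all labs obtain the same results, so run it in your own cells.

1. Include two tagged domain II mutants with tenfold defects, a phosphomimetic and a polymerase-dead control.
2. Confirm that the domain II pair match S225A at 96 hours in viral protein and four-hour-normalized luciferase.
3. Compare per-cell punctum distances from the nucleus across independent experiments.
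4. If S225A shifts and the pair don't, report that low replication alone cannot explain the shift, leaving open whether the shift causes the defect.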